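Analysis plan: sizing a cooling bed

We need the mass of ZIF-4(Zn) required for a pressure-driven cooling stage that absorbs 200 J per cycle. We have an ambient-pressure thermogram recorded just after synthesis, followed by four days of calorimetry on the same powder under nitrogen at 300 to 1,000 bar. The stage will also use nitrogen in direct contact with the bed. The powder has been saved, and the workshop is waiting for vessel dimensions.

Data like these arise while nitrogen is entering the pores and altering the sample. Within hours, well below published collapse pressures, the transition can move by tens of kelvin and much of the powder can stop transforming, partly by becoming a dense polymorph. A bed sized from the fresh thermogram could be roughly ten times too small.

We will therefore characterize the saved powder as a new material.

1. We will rescan it over a wide temperature range at ambient pressure, and expose fresh portions for increasing times to confirm a plateau.
2. Quantitative diffraction above and below the transition will give the active fraction, f = 1 − w(dense) − w(untransformed), using fractions of total mass.
3. The ideal minimum bed mass will be 200 J/[T × ΔS(total)], where T is the operating transition temperature and ΔS(total) is the post-exposure entropy change per total mass. We will also report ΔS(total)/f, but sizing must count the inactive powder.
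4. The operating temperature will come from a fit to pressurized points alone.

Evidence on aging is limited, so we will remeasure after storage and cycling before releasing dimensions.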